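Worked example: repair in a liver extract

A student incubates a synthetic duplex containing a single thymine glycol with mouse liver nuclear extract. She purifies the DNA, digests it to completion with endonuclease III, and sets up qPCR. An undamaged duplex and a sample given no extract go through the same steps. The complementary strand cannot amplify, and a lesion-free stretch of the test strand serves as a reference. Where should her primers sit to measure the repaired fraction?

Use ordinary primers flanking the site. Placement becomes critical when unrepaired strands reach the PCR intact, because Taq sometimes copies through thymine glycol. That case calls for non-proofreading Taq and a primer ending one nucleotide beyond the lesion. Here, however, endonuclease III has already cut the unrepaired strands, leaving no continuous template to copy. Normalize the flanking amplicon to the reference and then to the undamaged duplex, giving f = 2^(−ΔΔCt). Report (f − b)/(1 − b), with b taken from the sample given no extract.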